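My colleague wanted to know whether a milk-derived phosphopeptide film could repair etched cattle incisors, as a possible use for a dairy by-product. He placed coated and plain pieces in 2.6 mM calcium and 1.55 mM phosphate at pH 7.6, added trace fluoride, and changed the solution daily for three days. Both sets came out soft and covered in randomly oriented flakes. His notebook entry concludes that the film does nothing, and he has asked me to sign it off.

Signing now could blame the film for a failure caused by the solution. At this high supersaturation, mineral probably forms spontaneously and swamps any guidance from the surface, even with fluoride and daily changes. He should repeat the comparison on newly etched pieces in artificial saliva, refreshed each day for about six days. If aligned crystals extend from the coated enamel while plain pieces gain little, the film is guiding growth. The evidence for this approach comes from a single peptide family, so only that slower test will show whether it applies to his material.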